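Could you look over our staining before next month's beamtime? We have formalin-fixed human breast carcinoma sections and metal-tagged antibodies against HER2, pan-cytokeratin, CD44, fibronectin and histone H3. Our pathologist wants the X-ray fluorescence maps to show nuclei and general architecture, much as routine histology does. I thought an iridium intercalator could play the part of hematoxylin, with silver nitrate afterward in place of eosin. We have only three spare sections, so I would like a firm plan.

Keep the iridium and remove silver nitrate from the protocol. Used in that order, they can deposit flakes containing both metals, even when the silver is only 10 µM. Your pathologist could then see false nuclei in the iridium map, and hiding the silver layer would leave them there.

**Prepare the sections.** When the antibody incubation ends, wash twice with Tris-buffered saline (TBS). Incubate with intercalator for ten minutes, then give one five-minute TBS wash. Desalt by dipping briefly in doubly distilled water, and allow a night's drying at room temperature.

**Make the eosin substitute.** Pan-cytokeratin, CD44 and fibronectin supply cytoplasm, membranes and matrix. Exclude any that stains poorly. Normalize the rest individually as (signal − lower)/(upper − lower), taking the 0.5th and 99.5th percentiles as the bounds. Clamp the values between zero and one and average across markers. Combine this with the nuclear channel for viewing and segmentation.

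**Verify the first scan.** Overlay the channels and search for shared specks. Calculate Pearson correlations between mean intensities per cell, expecting iridium to agree with histone H3. Take any unexpected association back to the images.

**Add real histology.** After scanning, stain the same section with hematoxylin and eosin and register it to the maps. Warn your pathologist that eosin may look paler where scanning was intensive.

**Use the spares only if silver is essential.** Assign one to iridium, one to silver and one to both. Wash with water before the silver and begin around 10 µM. The combination passes only if it is free of flakes and preserves the nuclear pattern, however attractive the outline looks. The evidence here is a practical observation, and its cause is unsettled. Chloride from TBS might contribute, but neither removing it nor using weaker silver is a proven cure.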